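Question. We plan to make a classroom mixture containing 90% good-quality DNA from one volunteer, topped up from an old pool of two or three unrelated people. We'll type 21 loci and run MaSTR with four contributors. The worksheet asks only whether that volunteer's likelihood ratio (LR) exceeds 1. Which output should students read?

Best answer. You are fixing something uncertain, which can shift whatever is calculated from it. Spectroscopists who hold a line width at a borrowed value probably inflate their electron hopping rates that way.

Your count may well be one too high. That can send non-contributors' Simple ("sub-source") LRs above 1, probably through chance matches to different components at different loci. The Overall ("sub-sub-source") LR, which averages whole-profile LRs over positions, is the one for doubtful contributors.

But inflation changes a verdict only if it carries someone across the threshold. At 90%, your volunteer is a clear major donor, for whom the two LRs differ little and both lie many orders of magnitude above 1. Have students read the Simple LR from the run you've planned.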